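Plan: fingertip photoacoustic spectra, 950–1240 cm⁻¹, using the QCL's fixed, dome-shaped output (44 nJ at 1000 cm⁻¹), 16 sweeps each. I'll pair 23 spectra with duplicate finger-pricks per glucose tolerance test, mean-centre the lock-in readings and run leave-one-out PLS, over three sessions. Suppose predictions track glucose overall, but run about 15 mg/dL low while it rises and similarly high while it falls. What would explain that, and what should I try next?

An error that changes sign with the direction of travel suggests a delay. Mid-infrared light penetrates only tens of micrometres into skin, so any glucose signal comes from epidermal fluid, which trails capillary blood. At a typical rate of 1–2 mg/dL per minute, a 15 mg/dL error implies roughly 8–15 minutes, a plausible physiological lag.

The dome-shaped laser output could distort the spectra, but it applies a fixed weight at each wavenumber, which PLS largely accommodates. It makes the band edges noisier and cannot distinguish rising from falling glucose.

Drift in hydration or contact could mimic a delay, because the rise comes early and the fall late, and leave-one-out validation is forgiving of drift. However, it would need to repeat similarly in all three sessions, whereas lag predicts errors proportional to slope that vanish near the peak.

The likeliest explanation is therefore blood-to-skin lag, plus any delay from averaging sweeps. Timestamp each spectrum at its midpoint, plot residuals against the rate of glucose change, and refit against references delayed by 0–25 minutes. Choose the delay on two sessions and test it on the third, where the loop should largely collapse. A water-only session would check for drift, and a thinner-skinned site may shorten the lag.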